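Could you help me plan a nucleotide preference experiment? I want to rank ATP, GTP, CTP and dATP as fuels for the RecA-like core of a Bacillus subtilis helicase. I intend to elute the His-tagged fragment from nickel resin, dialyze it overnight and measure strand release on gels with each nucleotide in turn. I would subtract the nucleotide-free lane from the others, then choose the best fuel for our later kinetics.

Run the nucleotide-free lane first, because your ranking depends on it. If the core works only with added nucleotide, go straight ahead.

If it releases intact strands unaided, do not subtract that as background. The thioredoxin-tagged core of the phage helicase Wildcat Gp80 can do this in vitro after overnight dialysis, about as fast as the full-length enzyme does with ATP, and adding ATP can even slow it. Subtraction could therefore give a good fuel a negative score. That core requires ATP after further dialysis, which suggests, without proving, that nucleotide accompanies it through purification.

For your protein, put half into fresh dialysis buffer and store the rest equally cold. Look for A260/A280 to move from roughly 1 to roughly 0.6, as an approximate guide. Confirm the protein on 12% SDS-PAGE, then compare equal concentrations with and without 4 mM ATP.

If neither half needs ATP, dialyze longer and test for nucleic acid, nucleases and passive melting. If both do, use either. If only the redialyzed half does, rank your four nucleotides with it.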